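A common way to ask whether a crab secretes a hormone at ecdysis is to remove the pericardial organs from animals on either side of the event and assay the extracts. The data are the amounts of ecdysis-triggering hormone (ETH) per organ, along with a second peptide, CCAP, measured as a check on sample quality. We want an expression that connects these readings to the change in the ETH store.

A quick calculation of 1 − after/before would count tissue left behind as hormone secreted. To see why, write the measured amount as M = S × R, where S is the true store and R is the fraction recovered. Then:

Apparent depletion = 1 − (S_after/S_before) × (R_after/R_before).

Let f be the share of a peptide in a vulnerable region, and L the fraction of that region lost. Then R = 1 − fL. With unchanged stores and complete organs beforehand, apparent depletion equals fL.

ETH is concentrated on the anterior and posterior bars, so its f is near one. L tends to rise around the molt, when the organs become fragile. Apparent depletion can therefore reach about 95% without secretion. Widely distributed CCAP has a much smaller f and changes little. A reference tracks R only if it shares the target's location.

We must therefore make L negligible. Map both peptides by double immunolabeling, score the bars before extraction, exclude organs on anatomy alone, and report exclusions by stage. Compare only intact organs, and test release in hemolymph. Without verified completeness, give recovered amounts and the caveat, but no percentage.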